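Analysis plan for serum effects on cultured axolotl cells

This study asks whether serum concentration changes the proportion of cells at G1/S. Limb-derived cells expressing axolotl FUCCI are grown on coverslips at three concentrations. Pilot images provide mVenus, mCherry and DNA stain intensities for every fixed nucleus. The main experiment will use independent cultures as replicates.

Color alone will not define the endpoint, because this reporter is double-positive at G1/S and again at G2/M through mitosis. A condition that accumulates cells before division could otherwise appear to promote S-phase entry.

Evidence across laboratories is mixed, so we will first track live cells through complete cycles to confirm both windows and time G2 plus M in each medium.

Cultures will receive EdU until fixation, for longer than G2 plus M but too briefly for labeled daughters to reach G1/S. A short pulse would leave both double-positive groups largely unlabeled.

Mitoses will be counted separately by chromatin condensation. Other double-positives will be scored as G1/S when EdU-negative and G2/M when EdU-positive. Each culture's endpoint will be its double-positive fraction multiplied by the EdU-negative share of that class.

Acceptance requires label in mitoses and most mCherry-only nuclei, with essentially none in mVenus-only nuclei. We will extend labeling if mitoses are negative and reduce it if many mVenus-only nuclei are positive. Unresolved double-positives will be reported as "G1/S or G2/M."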